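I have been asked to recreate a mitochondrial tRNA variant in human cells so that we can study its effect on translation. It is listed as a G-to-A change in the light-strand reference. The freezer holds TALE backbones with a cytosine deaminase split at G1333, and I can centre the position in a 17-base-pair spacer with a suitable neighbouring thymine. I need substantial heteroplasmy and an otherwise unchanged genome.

My first question is where the cytosine actually is. A guanine on the light strand means that I am editing its partner on the heavy strand.

My instinct would be to put the C-terminal half on the TALE recognizing that edited strand, but this would probably give weaker editing. Placement affects which strand gets deaminated, perhaps by changing how the enzyme faces the helix. I therefore want G1333-C on the light-strand TALE, across from my cytosine, and G1333-N on the heavy-strand TALE.

I am borrowing a rule from one mouse cell line, so I cannot assume the size of the benefit in human cells. I will make the swapped pair too, and sequence sorted cells after seven days.

Stray mutations could also disturb translation. I will average C-to-T frequency over non-target mtDNA positions and divide by the untreated average. If that comes out high, I will make less editor by using a 3′ hammerhead ribozyme, T2A linkage or both. That should get me close to background, though I must check how much tRNA editing survives.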